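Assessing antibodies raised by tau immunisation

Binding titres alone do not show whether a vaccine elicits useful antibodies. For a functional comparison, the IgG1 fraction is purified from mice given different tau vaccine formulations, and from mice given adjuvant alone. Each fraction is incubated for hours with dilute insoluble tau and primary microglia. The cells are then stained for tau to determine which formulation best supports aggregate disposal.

Score each fraction as 1 − S(immune)/S(adjuvant-only), where S is above-background tau spot area per viable cell at matched IgG1 concentrations. Larger scores mean greater net lowering.

Because digestion accompanies ingestion, antibodies that recruit Fcγ receptors can reduce staining by about half. Complexes lacking this interaction are still internalised but poorly eliminated, and may double it. Treating strong fluorescence as success could thus promote the weakest formulation.

This behaviour is not established for polyclonal fractions. Before ranking them, verify that pretreatment with anti-CD16/CD32 for 1.5 hours reverses any lowering.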